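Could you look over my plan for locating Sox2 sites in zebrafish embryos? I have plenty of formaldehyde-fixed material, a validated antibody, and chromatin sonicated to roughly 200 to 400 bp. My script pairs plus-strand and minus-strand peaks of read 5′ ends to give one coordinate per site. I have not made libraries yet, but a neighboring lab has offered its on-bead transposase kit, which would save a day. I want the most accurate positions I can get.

Use adapter ligation for this experiment. Sonicated fragments span the crosslink, giving your script plus ends on the left and minus ends on the right. Although Tn5 might seem to cut closer to Sox2, it can put both strands' ends on both sides and favor longer fragments, making positions worse.

1. Sonicate further toward short fragments, consistently across replicates, because these breaks set your resolution.
2. After immunoprecipitation, elute, reverse crosslinks and purify. End-repair, A-tail, attach adapters with T4 DNA ligase, and index by PCR.
3. Remove dimers without losing short inserts, and sequence paired-end.
4. Plot each strand around strong, isolated motifs in 200 bp and 2 kb windows. The wider view reveals shoulders.
5. Measure the lobe separation d, shift each strand inward by d/2, smooth, and call summits.

Few factors have been examined this way, so run a pilot. After subtracting background, divide the sum of plus ends left of the motif and minus ends right of it by all ends in the window. Clean separation approaches 1, while complete mixing gives 0.5.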